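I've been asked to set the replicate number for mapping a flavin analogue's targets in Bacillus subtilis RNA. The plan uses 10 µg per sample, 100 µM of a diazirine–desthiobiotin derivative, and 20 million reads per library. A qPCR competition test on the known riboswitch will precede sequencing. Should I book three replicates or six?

Before counting libraries, I notice that every replicate relies on the same modified stand-in. Whatever interactions the modification adds will recur each time, and repetition won't remove them. I remember that in yeast screens, a tag on a protein's end can produce a rescue that the normal protein can't, through some unknown route.

Our addition is desthiobiotin. When present during irradiation, it can cause enough nonspecific capture to keep the true target off the hit list, probably because faint tag or linker contacts become permanent. The competition test can pass regardless. Six replicates might just give us more confidence in a misleadingly flat result.

I'll ask for a small alkyne probe, with desthiobiotin clicked on after crosslinking, despite losing about half the material. Competition should lower the riboswitch while leaving two unrelated transcripts unchanged. Then I'll book six libraries: three with the alkyne probe, and three with a matched diazirine-alkyne that lacks the flavin.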